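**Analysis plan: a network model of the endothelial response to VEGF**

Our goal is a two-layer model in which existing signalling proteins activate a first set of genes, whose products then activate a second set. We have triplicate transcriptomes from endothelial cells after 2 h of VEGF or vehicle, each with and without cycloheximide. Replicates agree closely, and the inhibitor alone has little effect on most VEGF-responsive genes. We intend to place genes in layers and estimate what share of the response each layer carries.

Each expression value reflects RNA production and decay up to the moment of harvest. Cycloheximide blocks synthesis of the activators that second phase genes need, but it also prevents feedback repressors from appearing and activates stress kinases. These effects probably explain how a gene can fall well short at 1 h yet look unaffected at 2 h. Close replicates and a small inhibitor-only response do not rule this out. Fitting our present data could therefore inflate the first layer, so earlier sampling will precede modelling.

1. We will establish when each gene first rises, using VEGF treatments of 0.5, 1, 2 and 4 h. Onset will set the sampling schedule but will not determine the layer.
2. We will collect vehicle (U), VEGF (S), inhibitor (C) and combined (B) samples at onset and later, typically 1 and 2 h. Cycloheximide will initially be used at 20 μM from 10 minutes before stimulation, with equal exposure in its control.
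3. Wherever VEGF induction is significant, we will derive inhibition from linear abundances as 1 − (B − U)/(S − U). We will also apply the additive correction, 1 − (B − C)/(S − U), and flag genes that switch class.
4. The first layer will contain immediate early genes, whose inhibition stays below 20% from onset, including negative values. The second will contain probable members, inhibited by 20–80% early regardless of recovery, and clear members, inhibited by over 80% with no inhibitor-only effect. Other genes will remain unassigned.
5. We will calculate each layer's share of induced genes at each time, then refit without flagged genes and with shifted cutoffs, since the boundaries are conventions. Partly inhibited genes may retain a direct input, as only their full induction appears to need new protein.

Support for late recovery is limited to grouped transcripts in endothelin-treated cardiomyocytes. We will check its relevance here by graphing all four conditions and looking for suppression that fades with time.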